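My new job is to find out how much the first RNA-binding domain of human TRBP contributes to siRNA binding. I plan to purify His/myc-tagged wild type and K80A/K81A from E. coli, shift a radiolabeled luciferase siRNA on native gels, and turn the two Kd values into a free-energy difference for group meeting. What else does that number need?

It needs complex sizes. This mutant binds more weakly, yet gives a single, slower band, and its complex grows as protein is added. I therefore can't count one band as one protein per duplex.

I'll run mutant and wild type over Superdex 200 at 330, 650 and 1,300 nM protein, with 300 nM siRNA in 150 mM NaCl. Wild type should hold its position between the upper two concentrations. Wherever the mutant complex is larger or growing, my slide will show apparent Kd and size, with no energy assigned to the domain.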